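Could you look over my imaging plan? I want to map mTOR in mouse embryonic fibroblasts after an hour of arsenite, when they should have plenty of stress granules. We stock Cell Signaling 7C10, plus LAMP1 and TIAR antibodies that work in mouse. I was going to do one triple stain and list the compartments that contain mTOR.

Your list could omit a whole pool. When HeLa cells receive arsenite, 7C10 labels late endosomes and lysosomes, while a different mTOR antibody labels stress granules. Your fibroblasts may or may not behave that way, so compare directly.

Add an antibody reported to detect granule mTOR, checking that it recognizes mouse. Stress and fix sister coverslips alike. Put 7C10 on one, the new antibody on the other, and LAMP1 and TIAR antibodies on both. Never count one antibody's blank compartment as proof of absence. Build your list with a column for each antibody.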